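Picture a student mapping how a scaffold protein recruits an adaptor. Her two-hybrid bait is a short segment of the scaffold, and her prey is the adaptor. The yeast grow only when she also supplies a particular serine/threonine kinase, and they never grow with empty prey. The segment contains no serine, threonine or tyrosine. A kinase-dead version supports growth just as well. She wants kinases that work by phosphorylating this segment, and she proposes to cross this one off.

Is she right? Growth with a dead mutant can mislead when a kinase does two jobs, linking the partners and phosphorylating the bait, because the link alone may switch on the reporter. In that case you would keep the hit and compare active and dead forms for phosphorylation and binding in mammalian cells. But look at her segment. It has no residue this enzyme could modify, so there is no phosphorylation of it for a link to conceal. The ordinary reading holds, and she should cross the kinase off.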